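How much can a sum hide? I've been reading about crawling nematodes, whose total bending combines undulation with turning. One tends to grow as the other fades, so a real change of gait can leave the total level. Researchers separate the two mathematically.

Biofilm assays have a related weakness. Stain from a well's surface ring and bottom film is dissolved together, and a thick ring swamps changes in the film. Looking at each region first protects against that. Both measurements lose information at the adding stage.

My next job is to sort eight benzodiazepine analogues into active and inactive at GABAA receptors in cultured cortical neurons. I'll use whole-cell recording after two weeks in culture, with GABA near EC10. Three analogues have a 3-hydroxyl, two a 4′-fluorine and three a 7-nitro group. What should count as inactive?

My current is another sum. Potentiation at the classical benzodiazepine site and inhibition elsewhere could trade off like undulation and turning, and I'd discard something that does both. That is the probable explanation for certain flat 4′-halogenated compounds at recombinant α1β2γ2. In neurons I can only suspect it, starting with the fluorinated pair.

Neither arithmetic nor inspection will split my trace, so I need an antagonist. Every flat analogue gets full curves, 1–3000 nM, with and without 3 µM flumazenil, in four independent cultures with time-matched controls. I'll confirm that flumazenil abolishes diazepam's effect, then look for currents sinking below the GABA-plus-flumazenil level as concentration rises. Only two flat curves will earn "no detectable modulation".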